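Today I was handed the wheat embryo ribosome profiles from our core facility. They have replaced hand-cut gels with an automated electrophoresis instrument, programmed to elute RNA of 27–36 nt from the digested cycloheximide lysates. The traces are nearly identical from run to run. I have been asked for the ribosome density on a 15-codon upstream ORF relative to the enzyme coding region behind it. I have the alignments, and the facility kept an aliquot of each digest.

A programmed window drops the same molecules a razor would, however reproducibly it runs. I am missing the 21–25 nt fragments from vacant-A-site ribosomes, and cycloheximide won't have abolished them. They can pile up near start codons, and possibly at stops and in leaders, though that part rests on one lab. With only 15 codons, my upstream ORF is probably shortchanged more than the enzyme ORF.

I can't borrow a correction, since labs see different things and this particular bias is unproven. It could be tiny here. What I need most is those aliquots rerun at about 20–38 nt.

Then I'll plot read ends by length at stops, looking for a periodic class with matching 5′ ends and 3′ ends roughly 8–12 nt shorter. I'll scale each class to its own total to see where it concentrates. Finally, I'll multiply my long-only ratio by the enzyme ORF's long-read share over the upstream ORF's long-read share. Any disomes would need their own 50–75 nt collection.

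Until then, my number goes out labeled with the elution window and marked as a probable underestimate.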